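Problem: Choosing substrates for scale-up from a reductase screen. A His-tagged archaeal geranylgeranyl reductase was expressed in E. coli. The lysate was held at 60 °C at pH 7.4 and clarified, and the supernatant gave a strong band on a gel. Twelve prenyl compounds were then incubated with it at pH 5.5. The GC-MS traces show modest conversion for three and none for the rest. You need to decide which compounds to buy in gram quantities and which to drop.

The usual approach is to rank by conversion and drop the negatives, but that assumes the enzyme stayed dissolved. This reductase can survive heating at neutral pH and then largely precipitate at pH 5.5, making accepted substrates look inactive. Your gel preceded acidification, so it cannot reveal that loss.

Repeat the screen with unheated, affinity-purified enzyme before ordering anything.

1. Lyse fresh cells in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, then clarify.
2. Bind to cobalt or nickel resin and wash with neutral buffer.
3. Elute in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Acidic elution lowers recovery.
4. Acidify only when assembling reactions, and measure the final pH.

The evidence against heating is limited to this enzyme, and the cause is unproven. Hold an aliquot under assay conditions for the full incubation, centrifuge, and compare supernatant and pellet by SDS-PAGE. Rank the compounds once the enzyme stays soluble and converts a known substrate.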